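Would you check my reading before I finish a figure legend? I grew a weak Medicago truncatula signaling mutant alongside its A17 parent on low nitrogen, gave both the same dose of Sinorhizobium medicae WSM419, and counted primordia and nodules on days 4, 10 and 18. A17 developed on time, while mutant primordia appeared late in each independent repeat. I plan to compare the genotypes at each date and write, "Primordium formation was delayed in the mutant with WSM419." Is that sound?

Your inoculum, WSM419, is already highly compatible with A17. An early delay in a weak mutant becomes suspect when the partner is suboptimal, as S. meliloti 1021 is, because that can inflate the lag while wild type looks normal. That cause is absent here, so go ahead.

Plot primordia, white nodules and pink nodules separately, and compare mutant with A17 at each date, accounting for the independent repeats. Your sentence names the strain and describes the delay under the conditions you tested. You need no additional inoculation to support it.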